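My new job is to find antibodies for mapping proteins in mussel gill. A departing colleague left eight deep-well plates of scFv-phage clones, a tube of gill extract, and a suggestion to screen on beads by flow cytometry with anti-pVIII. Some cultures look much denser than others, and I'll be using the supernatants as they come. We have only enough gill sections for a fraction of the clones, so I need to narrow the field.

Those uneven cultures remind me that I don't know any titres, yet one cutoff has to fit them all. My instinct is to rinse the beads before adding antibody. But concentrated supernatants would leave more phage stuck nonspecifically, and I'd stain those and waste sections on good growers.

So I'll keep the free phage there during the primary. It feels wrong to let them compete for antibody, but that is probably what helps: they take up the surplus, leaving less for stuck phage, while real binders can still stand out. The explanation hasn't been tested, and I can't assume the effect carries over to mussel.

First I'll link the extract covalently to 300 nm carboxyl magnetic beads and check them with antibodies to known gill proteins. Then I'll run phage lacking scFv from 10^8 to 10^10/mL, wider if our yields call for it, with and without the early rinse. The flattest, least scattered background wins. If I can borrow a known binder, it will tell me how much signal I lose.

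Assuming direct addition wins, each well gets 40 µL of beads, holding about 200 ng of protein, plus 100 µL of supernatant overnight at 4°C. Next morning I add mouse anti-pVIII at 1 µg/mL, with no spin or buffer change, and shake for an hour at room temperature. Only then do I spin at 8,000 × g for 10 minutes (I must check the plate rating), remove the liquid and wash once in PBS. Fluorescent anti-mouse follows at about 4 µg/mL.

I'll collect 10,000 events and divide each geometric mean by the average across my control dilutions. Two or above passes, which is admittedly arbitrary and may lose faint binders. If everything looks dim, I mustn't raise the primary without redoing the controls, since extra antibody could undo the competition.

Passing clones get titred, sequenced and put on sections, because yield, display and antigen abundance all still contribute to brightness.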